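When part of a model is imposed wrongly, the adjustable parts bend to compensate, often leaving a convincing fit.

Plastic particles, for example, often take up pollutants in a quick burst followed by a slow approach to equilibrium. A single exponential forced through zero has no term for the burst, so its rate constant rises to accommodate it.

In muscle MRI, fibre size is inferred from how much water movement is hindered. Fixing unhindered diffusion at the value measured along the fibres probably sets it too high, and the fit responds with thinner, though believable, fibres.

Consider a worked case.

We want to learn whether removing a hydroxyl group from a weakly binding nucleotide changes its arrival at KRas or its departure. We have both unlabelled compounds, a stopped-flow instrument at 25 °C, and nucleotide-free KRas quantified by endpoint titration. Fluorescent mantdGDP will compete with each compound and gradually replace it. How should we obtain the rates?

The obvious model, two binding reactions, imposes a starting condition: all protein is available at once. Like the zero intercept and the fixed diffusivity, this passes any error to the free constants. Some 20–30% of nucleotide-free KRas can behave as a slowly converting, non-binding pool, which titration misses because it eventually binds. Crediting its signal to replacement should inflate on-rates and, if conversion is slower than replacement, depress off-rates. The two compounds need not suffer equally.

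First record 1 µM protein with 1 µM probe alone, for as long as the longest competition trace. Fit one-step binding numerically and look for a rise beyond its natural hyperbolic tail. If one appears, add reversible conversion, starting at equilibrium with the competent fraction adjustable. Then fit this control together with traces at 0.5, 1 and 3 µM of each compound, all from one preparation.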